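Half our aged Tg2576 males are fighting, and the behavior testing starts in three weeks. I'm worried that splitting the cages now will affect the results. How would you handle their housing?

I'd split the fighting cages now. Aggression is common in Tg2576 males, and wounds and chronic social stress are likely to distort your results more than rehousing will. Three weeks is a reasonable settling period.

1. Single-house the aggressor, often the unwounded mouse, and keep the others together if they settle. Separate them all if fighting continues, and never regroup unfamiliar adult males.
2. Have the vet check wounds and record the separation. Injured mice need to heal before swimming or shock tasks.
3. Tally housing by genotype and treatment. If mostly transgenics end up alone, I'd single-house all the study males on the same day, with welfare approval, so housing isn't confounded with genotype. If it's balanced, leave peaceful cages intact.
4. Give everyone nesting material and identical enrichment. At cage changes, transfer clean, dry nest material, and avoid single-entrance shelters in groups, since they invite ambushes.
5. Weigh weekly, handle by tunnel or cupping for a few minutes daily during the last week or two, and avoid cage changes in the two days before testing.

Isolation can affect anxiety and memory, and months of it can increase amyloid in this line, so report its duration and include housing in the analysis. Run an open field first to spot activity differences that could masquerade as memory deficits.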